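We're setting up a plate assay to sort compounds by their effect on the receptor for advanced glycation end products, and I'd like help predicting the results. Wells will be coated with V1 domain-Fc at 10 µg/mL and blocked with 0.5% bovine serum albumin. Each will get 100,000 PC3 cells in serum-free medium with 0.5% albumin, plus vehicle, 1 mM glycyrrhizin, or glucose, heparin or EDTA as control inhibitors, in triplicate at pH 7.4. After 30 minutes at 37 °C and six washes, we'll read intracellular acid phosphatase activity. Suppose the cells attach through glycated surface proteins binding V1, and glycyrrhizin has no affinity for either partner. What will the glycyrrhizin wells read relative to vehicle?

Your readout counts retained enzyme, so the comparison holds if glycyrrhizin leaves both attachment and phosphatase per cell unchanged. With binding to either partner excluded, we need to consider what else 1 mM of it changes relative to vehicle.

The main candidate is membrane damage. Glycyrrhizin is an amphiphilic saponin, and permeabilised cells could detach or lose enzyme during six washes, mimicking inhibition. However, it is a very weakly lytic saponin. At pH 7.4 its three carboxyl groups are largely ionised, which discourages membrane insertion and aggregation. Your albumin, at roughly 75 µM, will bind some, although it cannot mop up most of a millimolar dose. A convincing false hit would require substantial damage within 30 minutes, including loss of a largely lysosomal enzyme, and that is unlikely under these conditions.

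Those carboxyl groups could also acidify the medium or bind divalent cations. Setting the final solutions to pH 7.4 deals with the first. Cation binding is far weaker than with EDTA and should leave most calcium and magnesium available, so it is unlikely to affect attachment appreciably.

Direct interference with the phosphatase reaction would not cancel against vehicle either, but six washes should reduce free compound by orders of magnitude before you add substrate. It would take unusually potent or persistent inhibition to matter, and there is no particular reason to expect that.

I expect the glycyrrhizin wells to read about the same as vehicle, near 100% after subtracting the background from albumin-only wells. Match any solvent or counterion in the vehicle, and check the pH after dissolving the compound. If you do see a clear drop, measure phosphatase in equal numbers of treated and untreated cells washed by centrifugation before attributing it to the receptor.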